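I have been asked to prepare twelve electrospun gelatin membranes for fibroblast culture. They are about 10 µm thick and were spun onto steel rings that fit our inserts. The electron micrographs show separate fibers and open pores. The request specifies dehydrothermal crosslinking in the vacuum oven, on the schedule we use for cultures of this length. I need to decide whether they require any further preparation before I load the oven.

Would anything make these fibers fuse? That happens over aqueous glutaraldehyde, where humid vapor swells gelatin before it is stabilized. For that treatment, I would spin onto a thick polyvinylpyrrolidone fiber mat, which seems to absorb the moisture and later dissolves away. But these membranes will be crosslinked by dry heat under vacuum, so they meet no humid vapor, and the rings already take care of handling. A backing has no job here. I will keep them dry, run our usual oven schedule, and do the routine imaging and soak check before seeding.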